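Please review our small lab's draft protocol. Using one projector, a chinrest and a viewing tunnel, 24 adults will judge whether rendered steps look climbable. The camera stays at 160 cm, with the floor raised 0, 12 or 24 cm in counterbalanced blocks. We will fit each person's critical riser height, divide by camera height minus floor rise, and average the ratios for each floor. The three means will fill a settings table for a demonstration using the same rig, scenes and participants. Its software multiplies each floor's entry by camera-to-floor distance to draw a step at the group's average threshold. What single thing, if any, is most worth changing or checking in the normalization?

I'll follow one number from measurement to use. The camera-to-floor distances are 160, 148 and 136 cm. For a given floor, every participant's critical riser height is divided by the same distance, so the mean ratio is just the mean critical height divided by that distance. The demonstration then multiplies by the same distance and recovers the mean critical height exactly.

My first worry is whether people really use the raised floor as their reference. They might scale the scene partly to the physical floor or their habitual eye height, making camera height minus floor rise a poor description of perceived eye height. That would matter if the ratios were being used to claim a constant body-scaled threshold, or if one ratio were applied to all floors. Here each floor has its own entry and its divisor cancels, so any such perceptual effect is already carried in the measured threshold.

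I also consider the difference between a mean of ratios and a ratio of means, but that disappears when everyone shares a denominator. Leg length will make individual thresholds differ, yet the target is the average of these same 24 people. Distortion from the projector or tunnel could shift judgments, but the same rig and scenes reproduce it in the demonstration. Counterbalancing spreads order effects across the floors.

Could the two calculations use different distances? As described, the software uses camera-to-floor distance, which is precisely camera height minus floor rise, so they agree.

I find no material risk in the normalization for this purpose, and would go ahead with it unchanged.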